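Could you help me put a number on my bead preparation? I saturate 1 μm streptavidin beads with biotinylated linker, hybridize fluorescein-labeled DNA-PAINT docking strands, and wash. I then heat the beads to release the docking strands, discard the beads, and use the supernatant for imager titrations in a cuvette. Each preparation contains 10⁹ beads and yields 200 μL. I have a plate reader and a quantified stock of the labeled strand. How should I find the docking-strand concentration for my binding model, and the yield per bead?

Use an ordinary fluorescence standard curve on the supernatant.

Bulk measurements mislead when imagers must bind strands that remain on a bead. With your kind of preparation, the sites reachable on the surface can be about a thousandfold fewer than nominal capacity, and finding their number requires counting binding events and inverting a kinetic simulation. However, you release the strands and discard the beads before adding imager. Your binding takes place in solution, so the dissolved concentration is exactly what the model needs.

1. Release the strands as usual, and separate the beads while the sample is still warm to limit rehybridization. Clear any remaining beads and record the recovered volume.
2. Process linker-coated beads without docking strands in the same way. Their supernatant is your blank.
3. Prepare a dilution series of the labeled stock in the same buffer, and give it the same heat treatment. Match the pH carefully, because fluorescein brightness depends on it.
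4. Read standards, blank and samples in triplicate at the same temperature and gain, before adding any imager. Include two sample dilutions within the linear range.
5. Subtract the appropriate blanks and fit signal against concentration. Divide each sample signal by the slope and multiply by its dilution factor to obtain the concentration C. The two dilutions should agree.
6. Calculate the recovered strands per bead as C × V × N_A/B, where C is in moles per liter, V is in liters, N_A is Avogadro's number and B is the bead count. For 200 μL and 10⁹ beads, each nanomolar corresponds to about 120 strands per bead.
7. Enter C in your binding model, adjusted for dilution in the cuvette.

Label the per-bead figure as recovered yield, since some strands may stay behind. You do not need any bead imaging for this experiment.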